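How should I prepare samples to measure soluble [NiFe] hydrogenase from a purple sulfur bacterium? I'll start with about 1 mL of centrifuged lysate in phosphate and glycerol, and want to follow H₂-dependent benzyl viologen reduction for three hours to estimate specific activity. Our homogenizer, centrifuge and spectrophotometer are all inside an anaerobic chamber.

Most people would worry about air during transfers, but your samples never leave the chamber.

What remains is that the enzyme comes dissolved in a liquid of unknown composition, and a sample's own liquid can disable the system that measures it. Acidic culture broth, for example, can wipe out the readout of fluorescent sensor bacteria, by an unknown mechanism.

Your lysate could likewise hamper its hydrogenase, making a good enzyme seem poor. Cyanobacterial extracts lose activity despite anoxic handling, probably through small inhibitors or residual oxygen. For your organism, that is grounds for a check.

Borrow the cyanobacterial remedy. Desalt 0.5 mL on a 5 mL column in anoxic buffer, dilute to 0.5 mg/mL protein, and add fresh reduced glutathione to 2.5 mM. Run untreated, desalted and fully treated portions at equal protein, plus a thiol-only blank, and use both steps if they raise the rate and extend the trace.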